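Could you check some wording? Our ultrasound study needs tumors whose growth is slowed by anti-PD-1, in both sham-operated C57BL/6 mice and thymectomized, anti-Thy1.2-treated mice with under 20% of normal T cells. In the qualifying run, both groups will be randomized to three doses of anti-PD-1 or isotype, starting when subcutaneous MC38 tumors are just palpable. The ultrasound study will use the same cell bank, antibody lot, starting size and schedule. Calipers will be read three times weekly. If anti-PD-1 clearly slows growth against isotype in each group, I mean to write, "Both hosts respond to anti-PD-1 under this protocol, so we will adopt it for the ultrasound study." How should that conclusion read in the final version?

A conclusion is safe when it claims no more than the comparison behind it, so start with what is being compared. Each kind of host has its own randomized isotype control. Tumors may well grow faster in the depleted mice, and surgery may have effects of its own, but those influences fall on both arms within a host. They cannot explain a clear gap between anti-PD-1 and isotype.

You might next wonder whether a response is believable with so few T cells, since anti-PD-1 works mainly through them. Depletion could certainly weaken or abolish the effect. However, under 20% is not zero, and the surviving cells can expand and act within a tumor. Your sentence will only be written if those mice do respond. It would overreach if it said that the response was independent of T cells, or equally large in both hosts, but it says neither.

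Then consider the early start. Just-palpable tumors are often easier to control than established ones, and a few small lumps may never grow. Randomization guards against those failures favoring one arm, while repeated caliper readings make it unlikely that imprecision at small sizes would produce clearly separated growth curves. Early treatment would matter if you later switched to larger tumors, but you are keeping the starting size, along with the cell bank, antibody lot and schedule. The qualifying run therefore tests the very property that the ultrasound study needs, under the conditions it will use.

If anti-PD-1 clearly slows growth against isotype in each group, I am confident that your wording can stand unchanged: "Both hosts respond to anti-PD-1 under this protocol, so we will adopt it for the ultrasound study."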